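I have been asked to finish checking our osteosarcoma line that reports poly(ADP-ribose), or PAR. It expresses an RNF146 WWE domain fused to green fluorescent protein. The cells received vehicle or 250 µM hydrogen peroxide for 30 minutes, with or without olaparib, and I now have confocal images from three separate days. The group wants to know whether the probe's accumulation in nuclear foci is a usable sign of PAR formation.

My first thought is whether 250 µM is too much for a WWE sensor. That worry belongs to constructs in which WWE domains bring luciferase fragments together. Their light output can be suppressed above roughly 50 µM peroxide after half an hour, although PAR is still there. With one of those, I would lower the dose and use a nonbinding mutant to track effects on the enzyme.

This probe is a fluorescent protein, and I am measuring where it collects. No luciferase reaction is involved, so that ceiling does not apply. The dose is a reasonable positive control, and I can analyze the images I have.

I will segment the nuclei, apply one focus threshold across conditions, and count foci per nucleus. Then I will average within each condition and day, treating days as the independent replicates. If peroxide increases foci over vehicle and olaparib prevents the increase, I will report that the probe follows PARP-dependent PAR formation. There is no reason to repeat the treatment at a lower concentration.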